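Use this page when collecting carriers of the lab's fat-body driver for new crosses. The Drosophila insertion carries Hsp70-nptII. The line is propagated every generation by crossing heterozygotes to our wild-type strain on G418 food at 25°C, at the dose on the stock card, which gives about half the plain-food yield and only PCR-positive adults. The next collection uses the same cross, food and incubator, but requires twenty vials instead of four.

Hsp70-driven markers need heat shock when basal expression cannot protect carriers, as can happen with hph or at a weakly expressing site. This insertion already gives the full expected carrier yield on G418 at 25°C, so follow the usual procedure without heating.

1. Dry 8 mL of food in each vial overnight and pierce it about 20 times to three-quarters depth, which helps the drug penetrate.
2. Add 160 µL of aqueous G418 at 50 times the stock-card concentration. Wait 48 hours so that it soaks through.
3. Prepare a few water-only vials for the cross and a few drug vials for wild type alone. These reveal errors in the food batch.
4. Add three pairs per vial and hold them at 25°C, because the established dose applies to those conditions.
5. Clear the parents on day 7 to keep the generations apart, and collect offspring through day 21.
6. Confirm that the cross gives roughly half its water-only yield and that wild type gives none. Spot-check by PCR, then use the flies.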